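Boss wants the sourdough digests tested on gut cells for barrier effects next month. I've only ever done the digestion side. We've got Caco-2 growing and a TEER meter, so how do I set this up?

Seed inserts this week, because Caco-2 need about 21 days to differentiate.

1. Seed 0.4 µm, 12-well inserts at about 100,000 cells/cm² and feed every two to three days. Look for a TEER plateau, usually above 300 Ω·cm² after subtracting a cell-free insert and multiplying by area.
2. Centrifuge digests and remove enzymes with 3 kDa filters, since 10 kDa filtrate can itself lower TEER despite normal viability. This varies between labs, so check with your digestion blank.
3. Pilot 1:5, 1:10 and 1:20 dilutions in medium for the full exposure, checking pH and osmolality. Use the strongest your digestion blank tolerably allows, keeping about 90% of baseline TEER.
4. Dose apically in triplicate, including the blank, medium alone, yeasted bread digest and an EGTA damage control.
5. Read TEER at 0, 2, 4 and 24 hours, always at the same temperature, then check viability and Lucifer yellow leakage. Repeat across three passages.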